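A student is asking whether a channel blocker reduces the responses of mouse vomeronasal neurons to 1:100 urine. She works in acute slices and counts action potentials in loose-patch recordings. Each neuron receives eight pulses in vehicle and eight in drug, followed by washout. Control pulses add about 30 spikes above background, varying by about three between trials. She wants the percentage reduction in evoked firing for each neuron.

A fractional reduction can be resolved only when the amount lost exceeds the uncertainty of the measurement. Write each trial as a mean response R plus scatter with standard deviation σ. Averaging n trials leaves an error of σ/√n. Comparing two such averages and dividing by R gives a standard error of roughly (σ/R) × √(2/n) for a small reduction.

In voltage clamp at −70 mV, diluted urine yields only a few picoamperes, so a 20% loss is comparable to noise. That is when it pays to screen for the rarer apical neurons giving around 500 pA to 10 nM 17β-estradiol 3,17-disulfate.

This student, however, counts spikes. Vomeronasal neurons have such high input resistance that a few picoamperes can drive firing, and each spike is readily detected. Her numbers give (3/30) × √(2/8) = 0.05, below the roughly 0.07 needed to resolve 20%.

She should therefore keep urine, subtract background firing, calculate 1 − spikes(drug)/spikes(vehicle) per neuron, and confirm recovery. The result describes reduced firing, which need not be proportional to current block.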